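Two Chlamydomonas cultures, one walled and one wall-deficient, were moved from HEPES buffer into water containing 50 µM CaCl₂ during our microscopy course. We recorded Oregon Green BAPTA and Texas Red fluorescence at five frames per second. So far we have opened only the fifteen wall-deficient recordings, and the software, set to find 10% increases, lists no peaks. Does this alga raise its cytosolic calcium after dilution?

Answering "no" would mistake an unresponsive strain and an insensitive cutoff for a property of the species. To see why, write the expected observed fraction, ignoring false positives, as f = p × d. Here p is the chance of responding and d is the chance of detecting a response.

For your near-water shock, p is roughly a half or more in walled cells but can approach zero in wall-deficient ones, however easily they might seem to swell. No analysis can compensate for that, so answer the question from the walled recordings.

Now consider d. Spikes lift this dye ratio by around 6%, making d small at your setting. Lightly smooth green/red, normalize it to an asymmetric least squares baseline, and count runs of at least two frames above 1.03. Use the pre-shock frames to assess spurious events.

Rescore both cultures this way, since the strain difference is thinly documented and unexplained. Even zero among fifteen permits f up to about 3/15, or 20%, at 95% confidence. To verify dye function in silent mutants, apply 120 mM NaCl.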